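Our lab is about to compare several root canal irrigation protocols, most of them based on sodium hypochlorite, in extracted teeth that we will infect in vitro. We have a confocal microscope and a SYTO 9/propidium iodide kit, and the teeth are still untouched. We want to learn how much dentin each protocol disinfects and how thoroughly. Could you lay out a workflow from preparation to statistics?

Your biggest decision is to keep hypochlorite out of preparation. It breaks down collagen, more destructively when paired with EDTA, and can leave sterile dentin staining red-orange. That color weakens with depth just as killing would, inflating a simple red/total ratio. Neither washing nor thiosulfate repairs the damage.

1. Instrument with saline, remove the smear layer with sonically activated 17% EDTA, and finish with ultrapure water. Find the briefest EDTA exposure that opens the tubules.

2. Keep untreated controls, both infected and uninfected, and also give uninfected roots every complete protocol. Match their imaging settings, depths and root levels to the test roots. These reveal each protocol's background, which saline controls cannot do. The artifact rests on largely qualitative work from one group, and there is no correction factor to borrow.

3. Use high magnification to separate bacteria within tubules from diffuse matrix color and rings along tubule walls. Your rules should detect almost no killing in uninfected roots. If separation fails, declare the fluorescence confounded and use culture, which is unaffected.

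4. Trace the dead-bacteria zone on coronal, middle and apical cross-sections, then subtract the lumen area. Trace green signal in infected controls likewise to measure colonization. A single depth can mislead because sclerosis restricts penetration more mesiodistally than buccolingually.

5. Split each section into 16 equal sectors. Divide the number containing green bacteria inside the irrigant's reach by the number evaluable. Expect survivors often.

6. Fit treatment, root level and sclerosis grade, with a random intercept for tooth. Log-transform skewed areas and treat sector counts as beta-binomial. Compare within levels, because coronal areas can be roughly triple apical ones.

Present area and survivors side by side, and label both exploratory, since experience with them is limited to straight canals and single-species biofilms.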